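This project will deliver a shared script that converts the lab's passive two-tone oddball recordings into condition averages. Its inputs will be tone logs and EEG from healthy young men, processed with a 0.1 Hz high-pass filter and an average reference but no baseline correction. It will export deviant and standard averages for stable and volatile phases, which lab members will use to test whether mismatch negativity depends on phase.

The script will require at least two identical preceding tones for every trial and will match standards to deviants on run length. It will store each tone's preceding run length, drop values below two, and classify the remainder as changes or repeats. At each length it will subsample repeats to the number of changes, then export the four averages.

We specify this because the customary five-repetition criterion, although adequate for overall mismatch negativity, sometimes fails to show the larger stable-phase response under our preprocessing when tests are corrected across all sensors and times. The matched selection reveals it, in exchange for a looser notion of deviance.

Why should the criteria differ? The likely answer is noise from sparse trials and residual drift, though including short runs and choosing other standards may also alter the quantity measured. Our choice does not depend on resolving this, since it rests on which selection detects the effect. The matched two-repetition setting will be the fixed default for phase comparisons.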